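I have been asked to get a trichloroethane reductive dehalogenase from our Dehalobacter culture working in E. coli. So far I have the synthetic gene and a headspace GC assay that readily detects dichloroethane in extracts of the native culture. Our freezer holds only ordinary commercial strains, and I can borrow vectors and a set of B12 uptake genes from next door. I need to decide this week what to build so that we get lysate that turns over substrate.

My reflex is pET in BL21(DE3), but that can yield little active enzyme when cobalamin and two iron-sulfur clusters must be inserted. I'll start with a trc promoter in DH5α, which can do substantially better even with native B12 uptake alone. I'll also add btuCEDFB on high-copy pRSFDuet. DH5α has no T7 polymerase, yet this helper can roughly double cobalt loading and activity, perhaps through background transcription. Evidence for the host ranking is thin, so I'll put identical plasmids in both strains, include an empty helper, and compare product per amount of cells anoxically.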